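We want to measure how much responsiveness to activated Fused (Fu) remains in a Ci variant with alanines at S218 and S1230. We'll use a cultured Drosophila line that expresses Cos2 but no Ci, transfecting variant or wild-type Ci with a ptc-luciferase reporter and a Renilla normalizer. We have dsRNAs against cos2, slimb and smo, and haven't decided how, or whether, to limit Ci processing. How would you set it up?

Uneven transfection is what most people would query, and your Renilla control covers it.

The consequential choice is whether to deplete a regulator for convenience while comparing an intact target with one that lacks input sites. A regulator may do more than the one job you want stopped. If the altered target relies on another of those jobs, the depletion will distort its response while the intact control looks reassuringly normal.

Knocking down cos2 is the natural way to limit processing, but your alanines remove Fu sites, and in wing discs Cos2 probably helps Fu use the sites that remain. I suspect that you would underestimate the remaining response, or see it reversed. That is only a suspicion for partial knockdown in transfected cells, and the inhibition has no established cause.

In discs without Cos2, Fu strongly stimulates intact Ci but fails to stimulate, and often inhibits, variants missing a cluster, even ones that respond strongly with Cos2. So take your main measurement with Cos2 left in place. Test both Ci forms with and without Fu, under control dsRNA and under cos2 dsRNA, and analyze each difference two-sided. Blot to confirm the knockdown and compare full-length Ci levels, and check that wild-type Ci still rises after depletion. If the disc pattern applies, the variant should then stay flat or fall. Keep Ci expression low, and confirm with a knock-in, because sites that seem dispensable in culture can matter at endogenous levels.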